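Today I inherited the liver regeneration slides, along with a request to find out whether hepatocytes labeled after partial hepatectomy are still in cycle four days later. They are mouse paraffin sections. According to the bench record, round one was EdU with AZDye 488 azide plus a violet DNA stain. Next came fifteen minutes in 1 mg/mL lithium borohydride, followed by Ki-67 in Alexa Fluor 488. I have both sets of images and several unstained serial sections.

My instinct is to threshold both rounds and count the overlap, but that assumes green was empty when the antibody went on. It probably would have been if round one had used an Alexa Fluor 488 antibody. Clicked AZDye 488 holds its brightness, and a second bleach would not have rescued things. I would be measuring EdU twice and could get almost complete overlap even if every labeled hepatocyte had stopped cycling.

I have no post-bleach image showing otherwise, so I will use the spare sections. I will click as before, put Ki-67 in Alexa Fluor 647, and keep all later stains out of green. If only the green conjugate is available, I will image it, bleach it, make sure the nuclei are dark, and finish with the click, which tolerates earlier borohydride. The violet stain will serve for alignment.

I cannot correct the old images with a standard factor, because the persistence is only known qualitatively. To see how badly they are affected, I will run one section through the original sequence without anti-Ki-67 and count the EdU nuclei that cross my Ki-67 threshold.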